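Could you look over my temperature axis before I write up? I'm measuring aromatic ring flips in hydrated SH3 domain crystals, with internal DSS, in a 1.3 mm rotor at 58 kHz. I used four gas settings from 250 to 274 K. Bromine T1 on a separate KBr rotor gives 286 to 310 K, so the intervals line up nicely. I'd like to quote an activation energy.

Verify that 24 K span first. Heating can vary between settings, so matching intervals proves nothing. Here T1 can make a span half again too wide, lowering your barrier by a third, and can miss the bromine shift temperature by around 10 K. Findings differ between labs, so test your setup.

1. Revisit all four settings at 58 kHz with unchanged gas flows, recording KBr T1 and shift together.
2. Correct the shift for field drift and apply T = T_ref − (δ − δ_ref)/0.025, taking the reference at a known temperature with slow spinning. Use kelvin and ppm.
3. Read your protein sample's water shift against DSS: T ≈ 96.9(7.83 − δ). Make sure you haven't picked an additive's hydroxyl peak. This independent reading matters most, particularly as external KBr misses your sample's radiofrequency heating.
4. Tabulate spans and absolute temperatures separately. Use water if another thermometer confirms its span within 1–2 K, and never average in an outlier.
5. Publish the chosen scale and the disagreements. Without an agreeing pair, quote the barriers from every scale.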